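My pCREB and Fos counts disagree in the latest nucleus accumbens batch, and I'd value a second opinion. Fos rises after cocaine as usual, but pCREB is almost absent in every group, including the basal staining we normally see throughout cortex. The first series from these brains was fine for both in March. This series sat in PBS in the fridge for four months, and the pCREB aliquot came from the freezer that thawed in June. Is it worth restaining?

Yes, but run a small test before restaining the batch. Losing the basal cortical signal means this is a technical failure, so set these pCREB counts aside. My first suspect is the four months in PBS, because phospho-epitopes can fade in stored sections while Fos survives. The thawed aliquot comes second, as antibodies often tolerate one thaw, though days spent warm could have ruined it.

To separate them, stain a few stored sections and some freshly fixed or cryoprotected ones, each with both the suspect aliquot and an antibody that wasn't in that freezer. Use the March protocol and judge by cortex. If only the stored sections fail with both antibodies, it's the tissue. If only the old aliquot fails on both tissues, replace it and restain. If only fresh tissue with new antibody works, both have suffered, and if nothing works, check the secondary and detection reagents.

If the tissue is at fault, use another series kept in cryoprotectant if you have one. Citrate retrieval at pH 6, around 80°C for 20 to 30 minutes, is worth one try, but it cannot restore lost phosphate, and I wouldn't quantify a patchy recovery. Otherwise, rely on the March pCREB data. The Fos counts should be usable if they resemble March's, though I wouldn't pool the two runs.

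For future series, put spare sections straight into ethylene glycol cryoprotectant at -20°C, and stain for phospho-proteins first, using TBS with sodium fluoride.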